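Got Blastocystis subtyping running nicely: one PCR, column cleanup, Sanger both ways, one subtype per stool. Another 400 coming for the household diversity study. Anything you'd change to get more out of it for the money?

I'd switch to barcoded amplicon sequencing. Sanger mostly reports the dominant subtype, so one per stool may be hiding mixed infections, and with them sharing within households.

Use a published SSU subtyping amplicon short enough for 2 × 300 Illumina reads, add dual indexes and pool all 400 on one run. That often costs less than 800 Sanger reads plus columns, but get quotes. Pilot about 24 existing extracts on a shared run, including blanks and a known mixture to set your cutoff for minor variants. Compare exact sequences between housemates, since sharing a common subtype is weak evidence of transmission.

If dominant subtypes are all you need, use enzymatic cleanup and sequence one direction, adding the reverse only for unclear traces.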